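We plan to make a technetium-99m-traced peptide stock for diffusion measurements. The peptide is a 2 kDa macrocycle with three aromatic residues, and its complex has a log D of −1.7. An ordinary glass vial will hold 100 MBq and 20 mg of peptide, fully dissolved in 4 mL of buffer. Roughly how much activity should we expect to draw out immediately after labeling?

With any transfer, I ask whether the apparatus could keep the sample. Nicotine, for example, can dwindle on its way through tubing to an analyser, probably by soaking into condensate. At around 5 μg, a peptide like yours can leave over 80% of its label on glass despite that log D, which is why imaging preparations benefit from silanized vials and some carrier.

For that to happen, though, the peptide must be scarce relative to the sites on the wall. You have four thousand times as much, and the micrograms that a vial can bind are a negligible share. Expect nearly the full 100 MBq, less decay and leftover droplets, and use your ordinary vial.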